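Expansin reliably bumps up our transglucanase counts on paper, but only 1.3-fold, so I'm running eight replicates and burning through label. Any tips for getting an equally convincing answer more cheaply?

Your best savings are probably to enlarge the effect, cut the scatter and use less label per paper. With a 1.3-fold effect, a 10% coefficient of variation calls for about four replicates per group, whereas 15% calls for about six or seven. I'd work through these in order:

1. Try to enlarge the effect, starting with pH if you use the enzyme's optimum. Bacterial expansin may barely stimulate hetero-trans-β-glucanase at its optimum of 5.5, yet stimulate it clearly at 4.5. Your pair may differ, so compare with and without expansin at pH 4.5, 5.5, 6 and 6.8, measured in the final mix. Take the largest reproducible blank-corrected ratio with counts well above background. Then run one small pilot with your current expansin dose and three times as much, with and without an hour's preincubation on the paper. An earlier time point is also worth trying if the reaction is nearing a plateau.

2. Count longer and use less label. Collecting 2,500 counts gives 2% counting error, which takes only ten minutes at 250 cpm. If your signal is at least ten times the blank, try a quarter of the radioactivity. Keep the total oligosaccharide concentration constant with unlabelled material so that the kinetics stay the same.

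3. Make the papers more alike. Punch them from one sheet, use one master mix, seal them against evaporation, and wash and dry them together. Pair neighbouring pieces with and without expansin, and keep their orientation in the vials consistent.

4. Capture more of the label. Smaller discs with proportionally less liquid save reagent, and a longer incubation can recover the counts, provided incorporation stays linear. If you currently add unlabelled acceptor, reducing it may also help.

5. Spend replicates on separate days. Three pairs on each of three or four days are more convincing than eight in one run. Calculate one blank-corrected ratio per day, analyse the log ratios, and report the mean fold change with its confidence interval. Fix the number of runs beforehand.

Keep about 0.5 mg/ml BSA in all reactions and give controls extra BSA matching the expansin, since a carrier effect alone could produce 1.3-fold. If label is still limiting, optimise with a sulforhodamine-labelled oligosaccharide, after checking that your enzyme accepts it and it washes out of blank papers, and save the radiolabel for the final comparison.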